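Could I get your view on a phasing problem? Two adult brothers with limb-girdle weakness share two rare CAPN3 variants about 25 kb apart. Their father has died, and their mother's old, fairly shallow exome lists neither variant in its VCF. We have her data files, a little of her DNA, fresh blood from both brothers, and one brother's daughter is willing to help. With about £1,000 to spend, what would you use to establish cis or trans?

I would Sanger sequence both sites in the daughter. She inherited one of her father's two CAPN3 copies, and recombination within 25 kb is negligible, so she should be informative whichever copy she received.

1. Look at the mother's reads in IGV first, since this is free. Absence from a shallow VCF may just mean poor coverage. A few variant reads are a useful lead, whereas you need about 20 to 30 clean reads to trust a negative.

2. Test the daughter and mother at both sites, with the daughter's father as a positive control. Use short amplicons, avoid SNPs under the primers, and optimise on his DNA to spare the mother's. Expect roughly £100 to £300 at research prices. Arrange counselling first, as this reveals carrier status.

3. Interpret the daughter's result. Exactly one variant means trans, while both or neither means cis. This assumes that paternity is correct and her own mother carries neither variant, which deserves checking if there is consanguinity or a founder allele.

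4. Use the brothers' mother as corroboration. Exactly one variant supports trans. If she truly has neither, both probably came from their father in cis, although maternal germline mosaicism is possible.

If the results conflict, spend the remainder on nanopore sequencing of high molecular weight DNA from fresh blood. Cas9 enrichment or adaptive sampling can give reads spanning both sites, but get a quote first. Overlapping long-range PCRs of about 10 kb are cheaper, provided the overlaps contain heterozygous SNPs. A single 25 kb PCR is temperamental and can produce misleading chimeras.

Trans supports recessive calpainopathy, although each variant still needs classifying. If they are in cis, look for a deletion or deep intronic variant on the other allele, check whether either variant is linked to dominant calpainopathy, and revisit the other limb-girdle genes.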